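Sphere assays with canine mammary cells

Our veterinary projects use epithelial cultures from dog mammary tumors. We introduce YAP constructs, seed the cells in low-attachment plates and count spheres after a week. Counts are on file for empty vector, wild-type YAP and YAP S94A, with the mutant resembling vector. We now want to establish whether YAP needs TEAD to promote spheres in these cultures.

S94A weakens YAP's association with both TEAD and serum response factor, so it can abolish responses that TEAD depletion increases. That evidence comes from basal-type mammary cells, so test these cultures directly.

1. Knock down all expressed TEADs, because paralogs overlap.
2. Compare vector and wild-type YAP under control and TEAD shRNA to expose baseline shifts.
3. Confirm that CYR61 and ANKRD1 drop, showing effective depletion.
4. Divide YAP's gain over vector under knockdown by its control gain. Near zero in healthy cells supports a requirement, while near or above one argues against it.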